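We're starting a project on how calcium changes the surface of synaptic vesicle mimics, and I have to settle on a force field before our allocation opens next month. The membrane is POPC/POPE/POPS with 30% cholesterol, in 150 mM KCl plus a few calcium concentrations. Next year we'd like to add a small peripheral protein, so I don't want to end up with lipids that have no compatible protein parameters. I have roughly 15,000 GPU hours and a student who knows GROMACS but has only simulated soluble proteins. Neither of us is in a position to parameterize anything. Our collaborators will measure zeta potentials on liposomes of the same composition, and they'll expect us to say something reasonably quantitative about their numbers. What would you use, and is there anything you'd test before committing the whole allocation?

I'd use prosECCo75, a charge-scaled CHARMM36 variant that runs in GROMACS and covers your lipids and proteins. Force fields with neither charge scaling nor NBFIX corrections tend to overbind calcium, especially to PS, which would distort your zeta comparison. Its protein parameters are less widely tested, so keep CHARMM36/CHARMM36m with current calcium NBFIX corrections as your fallback.

Build about 200 lipids in CHARMM-GUI with at least 50 waters each, then swap in the published topologies and matching ions. Use semi-isotropic pressure coupling and your collaborators' temperature.

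Spend about 10% of the allocation comparing both force fields. Check calcium-induced PC headgroup order parameter changes in POPC and POPC/POPS against the NMR data collected by NMRlipids. Then run your mixture for a microsecond, starting with calcium both bound and unbound, to see whether binding converges. Compare calcium ions per lipid within about 0.325 nm of any lipid oxygen at matching bulk concentration, since similar density profiles can hide different binding. NBFIX underbinds on pure PC, but with PS either model may bind more. At roughly 200 ns per GPU day, the remainder buys over 100 microseconds, ample for triplicates.

Report calcium concentration far from the membrane, since binding depletes it. At 1 mM, your box holds less than one free ion, so simulate higher concentrations and extrapolate with a Gouy-Chapman-Stern binding model.

Promise trends and approximate magnitudes, because zeta depends on an assumed slipping plane. Use the full charge profile here, since water-separated ions count too. Fix the plane's position using the calcium-free measurement, and ask your collaborators for raw mobilities and a few concentrations overlapping yours.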